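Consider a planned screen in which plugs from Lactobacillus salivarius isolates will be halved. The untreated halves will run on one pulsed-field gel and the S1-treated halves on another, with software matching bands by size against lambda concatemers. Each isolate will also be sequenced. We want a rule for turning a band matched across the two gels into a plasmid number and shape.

Let a be the number of distinct plasmids that run at size L under both conditions. Let b be the number of circles that remain in the well until S1 opens them, and then run at L.

The untreated band contains a plasmids, and the treated band contains N = a + b. Both (a = 1, b = 0) and (a = 1, b = 1) produce one matched band. Matching therefore establishes only N ≥ 1.

The terms differ in where their DNA lies before treatment, so we must identify DNA in the wells too. Design a unique probe for each candidate replicon, including unplaced contigs, and exclude cross-hybridization. Load equally and blot both gels with their wells. Each replicon banding at L on both adds one to a. Each moving from well to band adds one to b.

Some circles band untreated, so belonging to a does not imply linearity. Geometry supplies that test. One cut turns a circle into one fragment of length L, but a linear molecule into x and L − x, of which a probe may detect just one. Cut far from any putative ends so that both are clearly below L.

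Assign shape from that digest, and report N as exact when the blots and assembly contain the same replicons.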